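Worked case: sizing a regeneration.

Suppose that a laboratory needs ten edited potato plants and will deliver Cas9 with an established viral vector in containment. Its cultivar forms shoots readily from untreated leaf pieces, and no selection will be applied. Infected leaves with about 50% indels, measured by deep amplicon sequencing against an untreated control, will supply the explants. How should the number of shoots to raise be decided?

Sequencing artefacts might inflate the indel figure, but the untreated control will expose them.

The weaker link is the use of a whole-tissue average to predict the output of a few founder cells. If treated cells are less likely to become founders, their untreated neighbours supply a disproportionate share of the offspring. Here the treatment is infection, and good regeneration from healthy leaves says nothing about infected cells. Twenty shoots, the obvious answer, may leave the laboratory well short.

Tobacco edited with an eggplant mottled dwarf virus vector provides a provisional figure. Its edited regenerant fraction is about half the leaf frequency, apparently because infected cells regenerate poorly. This holds with the better delivery route, in which a healed Nicotiana benthamiana scion is inoculated on a tobacco rootstock, giving about three times the editing of the inverse graft.

Neither ratio is established for potato. If grafting is needed, both orientations should be measured. For the culture, assume 25% edited shoots, divide ten by 0.25 to get 40, and raise about 55 for a margin. Genotype the earliest twenty, and use their edited fraction to decide whether more explants are needed.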